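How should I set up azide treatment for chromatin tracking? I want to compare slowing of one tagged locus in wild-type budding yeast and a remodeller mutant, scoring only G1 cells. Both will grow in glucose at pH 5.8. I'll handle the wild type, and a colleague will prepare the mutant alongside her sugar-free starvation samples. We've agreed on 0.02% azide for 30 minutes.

Best answer: Cell-cycle differences would be most people's first concern, but scoring only G1 covers that. You have, however, specified the exposure and left its lead-up open. Cells bring earlier conditions with them, much as human stem cells' former growth medium inexplicably affects how completely they become vessel progenitors.

If your colleague washes her cells and you don't, the mutant could look protected when only its preparation differs. Azide added directly slows chromatin by around 80%, compared with roughly 35% in glucose after sugar-free washing. Different cytosolic acidification is the probable explanation.

Agree on delivery as strictly as on dose. Both of you should wash log-phase cells five times in sugar-free medium, spinning for one to two minutes, then resuspend in 2% glucose with azide. Include untreated and washed-then-refed controls, and measure ATP and cytosolic pH in each strain.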